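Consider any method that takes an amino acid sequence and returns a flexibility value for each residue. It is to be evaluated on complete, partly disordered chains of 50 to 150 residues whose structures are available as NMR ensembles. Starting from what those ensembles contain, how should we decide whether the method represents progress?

Begin with the measurement. NMR structure calculation yields several models compatible with the restraints, and these agree more closely in some places than in others. A single global superposition would mix local variation with the displacement of whole segments. We therefore superpose each sliding 10-residue window independently and average a residue's RMSD over all windows covering it. Call this profile R.

Predictions need not share R's units, and proteins differ in overall spread. The natural score is thus a Spearman correlation calculated inside each protein.

Now ask how much of that score comes cheaply. Predict secondary structure with PSIPRED and define S as 1 in helices, 2 in strands and 3 in coil. S correlates with R, perhaps because loops vary more than regular structure, or perhaps mainly because tails and long disordered stretches are called coil. The established predictors IUPred, DISOPRED3 and PROFbval are not significantly better than S. This is the decisive step, because it means that a positive correlation cannot by itself demonstrate progress.

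For a prediction P, the relevant quantity is consequently

gain = ρ(P, R) − ρ(S, R),

where both Spearman correlations come from the same held-out protein. Collect one gain per protein, report the median and its confidence interval, and test the gains against zero by Wilcoxon signed-rank. Control additionally for predicted disorder and distance from the termini, an approach with which this subtraction has yet to be directly compared.

Next set the scale. Even with the experimental structure as input, CABSflex has a median correlation near 0.7. That is a practical upper reference, although single proteins can exceed it.

Finally, a gain does not disclose its source, since just separating tails from other coil could produce one. So claim better ranking of ensemble spread when the gain is clearly positive. In all other cases claim no advantage, and gather more proteins when the interval is wide.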